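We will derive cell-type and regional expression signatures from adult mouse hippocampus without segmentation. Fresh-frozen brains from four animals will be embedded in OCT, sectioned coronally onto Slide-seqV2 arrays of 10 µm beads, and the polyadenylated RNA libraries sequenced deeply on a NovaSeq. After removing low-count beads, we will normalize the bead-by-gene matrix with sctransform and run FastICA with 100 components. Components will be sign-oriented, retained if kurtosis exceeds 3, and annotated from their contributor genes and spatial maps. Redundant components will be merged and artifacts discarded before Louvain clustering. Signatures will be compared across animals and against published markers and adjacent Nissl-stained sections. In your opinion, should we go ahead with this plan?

A 10 µm bead is about the size of a neuronal soma, so many beads will collect RNA from two or more cells and their processes. That would undermine treating each bead as a cell, but ICA models beads as mixtures of expression programs. Normalization makes the mixing only approximately linear, which is adequate for signatures, though less so for absolute proportions. Cell types that always occur together may share a component, an acceptable outcome when regional signatures are also sought.

Sparse capture is the next concern. A bead yields roughly several hundred to a thousand transcripts, and deeper sequencing cannot recover molecules that were never captured. However, an array about 3 mm wide holds tens of thousands of beads and covers most of a coronal dorsal hippocampus. A marker set making up 2% of a cell's RNA would give roughly 10 to 20 counts on a bead dominated by that cell, enough for detectable covariation across hundreds of beads. Major populations should emerge, although rare subtypes may not.

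One hundred components probably exceeds the few dozen strong programs present, so some will split or capture noise. Merging and artifact removal before clustering address this. The kurtosis filter could in principle discard broad patterns, but an idealized on-off signal occupying a tenth of the beads has a kurtosis near 8, and one occupying a twentieth has a value near 18. Individual neuronal layers and most glial signals should be sparse enough to pass, with smooth gradients less assured.

Lateral RNA diffusion and dendritic transcripts could blur boundaries, but diffusion over roughly a bead or two is small beside subfields spanning hundreds of micrometers. Spatial maps, markers and Nissl sections should distinguish neuropil programs from cell bodies, while comparison across animals exposes array-specific artifacts.

The remaining risks mainly limit fine detail and are unlikely to mislead about the principal signatures. With reasonable confidence, go ahead as planned.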